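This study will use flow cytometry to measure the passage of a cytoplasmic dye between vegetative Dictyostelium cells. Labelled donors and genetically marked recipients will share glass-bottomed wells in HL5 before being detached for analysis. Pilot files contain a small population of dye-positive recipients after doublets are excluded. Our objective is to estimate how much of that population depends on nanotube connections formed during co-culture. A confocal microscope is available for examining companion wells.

**Reference condition.** Background will be defined by 50 µM cytochalasin D. Latrunculins are unsuitable despite disrupting F-actin: tubes form in 5 µM latrunculin A and become some 25-fold more frequent in 10 µM latrunculin B. The cytometer cannot reveal these connections, so an inflated background could go unnoticed.

**Allocation.** Each of three independent experiments will include vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and the combination. Stocks will be 20 mM and 10 mM respectively, with final DMSO held at 0.35% throughout. Treatment will begin at mixing and last 60 minutes at 22 °C, without washout.

**Microscopy.** Companion wells will remain unfixed and in drug. We will acquire at least ten fields per group per experiment, with optical sections every 0.2–0.5 µm, aiming for about 1,000 cells per group. A tube is a thin intercellular connection raised above the substrate for at least part of its length. Scoring will use a promptly imaged membrane stain, because actin labels become discontinuous under latrunculin.

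**Acceptance criteria.** We will report 100 × tubes / cells and 100 × connected cells / cells. Latrunculin alone must yield numerous tubes, establishing detection despite their normal rarity. Both cytochalasin groups must yield essentially none. Zero counts will carry an approximate 95% upper limit of 300/N tubes per 100 cells, where N is the number of cells, assumed independent. Failure of either criterion will postpone subtraction until imaging or treatment is corrected.

**Primary outcome.** Within each experiment, we will calculate the percentage of dye-positive recipients in vehicle minus that in cytochalasin D alone.

**Interpretation.** The outcome will be termed cytochalasin-sensitive transfer, because engulfment and motility may also decline. Support for this control is limited to tube suppression in vegetative cells. Attribution to nanotubes will require time-lapse observation of dye crossing them.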